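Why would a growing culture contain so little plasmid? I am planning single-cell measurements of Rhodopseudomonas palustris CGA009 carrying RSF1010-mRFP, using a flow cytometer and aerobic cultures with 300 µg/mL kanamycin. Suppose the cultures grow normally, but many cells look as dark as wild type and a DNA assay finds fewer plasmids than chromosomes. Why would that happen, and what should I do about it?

That is how this construct behaves with kanamycin in aerobic CGA009. The culture grows while the plasmid averages less than one copy per chromosome, so growth does not tell you that the cells carry it.

The reason has not been settled. Kanamycin may kill so slowly and incompletely that cells which lose the plasmid linger. Another idea, as yet untested, is that spontaneously resistant cells take over. You can fix the problem without choosing between them.

1. Replace the kanamycin marker with a gentamicin marker, and grow the new transformants in 300 µg/mL gentamicin sulfate. This is the change that matters. It gives RSF1010-mRFP several to tens of copies per chromosome and severalfold more signal.
2. Grow three independent transformants with the aeration and duration planned for your cytometry. Also grow wild type without antibiotic and pBBR1-mRFP with the same marker as your construct.
3. Extract total DNA, quantify the marker and the chromosomal gene dxs by qPCR, and divide the first by the second. Any ratio below one shows poor maintenance, although it cannot tell you why. If a retest on gentamicin still falls short, you could try integration into the native plasmid pRPA.
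4. Set the fluorescence gate with wild type and count the dark cells. Expect about half to remain dark even with gentamicin and a high average copy number. Darkness alone therefore does not mean that the switch failed.

Do not skip these steps because pBBR1-mRFP looks good on kanamycin. It does equally well with either drug, and that does not carry over to RSF1010. Nor should you pick ampicillin for its faster arrest of wild type, since it leaves more pBBR1-mRFP cells dark.

Once all three gentamicin clones show several copies and consistent signal, run your experiment, report the dark fraction beside the mean, and recheck each revived stock.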